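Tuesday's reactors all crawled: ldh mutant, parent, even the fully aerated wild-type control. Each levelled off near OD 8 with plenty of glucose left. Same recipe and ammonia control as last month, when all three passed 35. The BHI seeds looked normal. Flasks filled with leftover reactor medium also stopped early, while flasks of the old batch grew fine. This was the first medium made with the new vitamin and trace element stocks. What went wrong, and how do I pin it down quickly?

One of the new stocks is probably missing something. I would suspect biotin first, then iron (omitted or precipitated), and less likely a metal overdose.

Split the leftover medium into duplicate flasks today, using washed seed because BHI carries nutrients over:

- Add fresh biotin at 0.2 mg/L to one pair.
- Add fresh ferrous sulfate at 10 mg/L, with 30 mg/L protocatechuate, to another.
- Add the old vitamins and old trace elements separately, if any remain.
- Include unsupplemented and old medium controls.

Whichever passes OD 8 tomorrow identifies the stock to remake. Glutamate in Tuesday's supernatants would also point to biotin. If nothing rescues growth, suspect toxicity or the base medium, and make fresh medium swapping one stock at a time. Meanwhile, check the weighing records for unit errors.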